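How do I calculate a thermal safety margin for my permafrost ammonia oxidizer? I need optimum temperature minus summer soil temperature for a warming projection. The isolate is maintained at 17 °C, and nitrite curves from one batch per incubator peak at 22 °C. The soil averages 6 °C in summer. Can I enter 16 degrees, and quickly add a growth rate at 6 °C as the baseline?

Your margin could be a few degrees too generous, because 22 °C may support only a temporary burst. Grow serial cultures there, at adjacent temperatures and at 17 °C, using identical dilutions and nitrite thresholds. Complete at least three passages, as deterioration can outlast the second. Discard temperatures whose ln(nitrite) slopes keep sinking against the 17 °C line, then subtract 6 from the fastest remaining temperature. The effect is too sparsely documented for a standard correction, and steady slopes would vindicate your 16. That baseline won't be quick, either: plan on roughly a year.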